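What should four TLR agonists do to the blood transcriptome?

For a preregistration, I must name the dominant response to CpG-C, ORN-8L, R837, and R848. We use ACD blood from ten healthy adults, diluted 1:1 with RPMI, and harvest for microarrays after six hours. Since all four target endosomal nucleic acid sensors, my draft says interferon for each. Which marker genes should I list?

Revise the prediction before listing markers, because receptor identity alone misses the effects of chemistry and matrix.

For CpG-C and ORN-8L, which are oligonucleotides, register a predominantly IL-1/NF-κB response with weak or absent interferon. Their ability to induce interferon in PBMCs is a poor guide to your conditions, so I would not list it even as a secondary program. Suitable markers are IL1B, IL1A, IL6, TNF, CCL3, and NFKBIA.

For the small molecules R837 and R848, register an interferon signature, marked by IFIT1, ISG15, MX1, and RSAD2. Add inflammation for R848.

Report the two sets separately, as the percentage of genes rising twofold or more above each donor's unstimulated sample.

This pattern rests on limited evidence, and not every lab sees it. Check it before filing by testing several oligonucleotide doses in paired blood and PBMCs, with endotoxin excluded. Run R848 and recombinant IFN-α alongside them. If both controls work in blood while the oligonucleotides give interferon only in PBMCs, the matrix is the likely explanation.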